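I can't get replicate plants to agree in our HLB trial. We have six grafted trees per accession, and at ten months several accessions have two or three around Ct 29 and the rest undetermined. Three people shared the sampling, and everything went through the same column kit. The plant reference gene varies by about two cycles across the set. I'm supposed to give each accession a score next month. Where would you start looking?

I'd start with sampling, because CLas is patchy and three people may pick different leaves. Ask whether anyone included bark or stem, which on an infected rootstock can test positive even in a resistant scion and shouldn't decide the score. Have one person resample three inconsistent accessions, pooling midribs from six to eight mature leaves around each tree.

Collect fibrous roots too, since failed inoculation is the next suspect, and check inoculum graft survival and infection in your susceptible controls. Newly positive leaves point to sampling. Positive roots beneath repeatedly negative leaves suggest scion resistance. Trees negative in both may be escapes, so reinoculate them and leave them unscored.

Two cycles of reference variation won't turn Ct 29 into undetermined, so keep the kit.

Next month, report the fraction infected and the median Ct of positives separately. Mark accessions with fewer than four confirmed infections as provisional, and retest in three months.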